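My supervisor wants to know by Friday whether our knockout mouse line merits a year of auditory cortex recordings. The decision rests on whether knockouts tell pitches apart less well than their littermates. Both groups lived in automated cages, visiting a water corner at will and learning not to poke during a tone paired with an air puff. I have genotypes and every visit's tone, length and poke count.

I should compare genotypes both with and without the briefest visits before recommending anything. Those visits probably aren't drinking attempts, yet they score as withholding, raising false alarms and lowering d′. A merely restless knockout could appear perceptually impaired.

I'll inspect each group's safe-visit lengths for a distinct, nearly pokeless early peak. If present, it sets my cutoff, chosen before computing thresholds and applied whatever the tone or response. Filtering can also remove true avoidance, so neither version is definitive. A deficit surviving both supports the recordings, while one that vanishes needs further behavioural testing.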